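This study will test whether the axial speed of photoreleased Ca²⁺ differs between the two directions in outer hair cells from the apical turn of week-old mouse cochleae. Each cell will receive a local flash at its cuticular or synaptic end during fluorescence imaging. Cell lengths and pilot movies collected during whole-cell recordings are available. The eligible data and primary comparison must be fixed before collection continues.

The primary analysis will include only ester-loaded cells that were never patched. Pilot movies will be excluded despite their defined concentrations, because an attached pipette can retard spread and generate a spurious asymmetry of about twofold. Continuous delivery of Ca²⁺-binding cage is the likely, though unconfirmed, reason.

Eligible explants will receive NP-EGTA AM and Fluo-4 AM, each freshly diluted from 4 mM in DMSO to 20 µM in DMEM with 250 µM sulfinpyrazone. Loading will last 40 minutes at 37°C, followed by three L-15 washes and immediate room-temperature imaging. Flashes will be about 5 µm wide and will be lengthened from 5 ms only as needed for a distal response.

Pixel values will be converted to (F − F₀)/F₀, with F₀ defined as the preflash average. The outcome will be the slope of axial distance against half-rise time. Directions will be contrasted within loading batches at comparable amplitudes. Amplitude-dependent plateaus will prompt weaker flashes, and delayed remote peaks will be flagged as possible store release. The contrast will carry a confidence interval, since a small true asymmetry may exist.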